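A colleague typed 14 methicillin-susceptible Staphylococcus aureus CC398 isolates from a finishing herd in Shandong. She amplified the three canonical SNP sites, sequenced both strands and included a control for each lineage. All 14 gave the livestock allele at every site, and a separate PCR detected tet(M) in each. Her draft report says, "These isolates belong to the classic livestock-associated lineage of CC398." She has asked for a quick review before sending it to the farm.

Send the report as written. Her assay answers the question, and the conclusion stays within the isolates tested.

Chinese pig CC398 needs more work when the SNPs read as human. The country has a separate animal-adapted clade that carries those alleles, so such a result cannot distinguish it from human-associated strains. In that event she would need a genome tree containing regional animal isolates, with an incomplete immune evasion cluster and markers such as tet(L) as corroboration.

Here, however, every site in every isolate gave the livestock allele. That positively identifies the classic lineage, which also occurs in China and could well dominate an individual herd. The regional clade would not give this pattern. Finding tet(M) agrees with her assignment, and methicillin susceptibility does not count against it.

She should file the traces and control results as usual. Genome sequencing is unnecessary for this statement, and there is no reason to hold the report for additional markers.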